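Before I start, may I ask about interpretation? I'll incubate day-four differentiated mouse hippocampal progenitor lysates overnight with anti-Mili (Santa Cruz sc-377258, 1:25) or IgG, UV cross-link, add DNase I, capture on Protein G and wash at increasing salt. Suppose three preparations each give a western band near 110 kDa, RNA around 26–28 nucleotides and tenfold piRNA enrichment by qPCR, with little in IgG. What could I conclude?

The timing deserves a look first. You cross-link after a night in lysate, so UV records what is touching Mili at that point. Could the RNA have joined after lysis? Diluting cells roughly ten- to a hundredfold still leaves ample RNA, and surface contacts form in seconds to minutes, so some probably will. However, a mature guide is anchored at both ends inside a PIWI protein and generally stays for many hours or longer, especially in the cold. Replacing most guides would require release and fresh loading, both slow in cold, dilute lysate. Casual binding should also yield a broad range of lengths. Nuclease trimming could leave a footprint, but you add no RNase, and a 26–28 nucleotide population enriched for piRNA sequences fits Mili's normal cargo well.

Next, consider amounts. Assuming a typical 200 µg/ml stock, 1:25 gives about 8 µg/ml antibody, or 50 nM, probably well above Mili and within the capacity of a normal portion of beads. UV typically cross-links only a few percent of complexes, but native guide binding tolerates salt washes, so recovery doesn't depend on it. Tenfold enrichment is about 3.3 qPCR cycles, a useful margin provided the signal is clear of your no-template and no-RT controls.

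The remaining question is identity. Incompletely reduced antibody can run near 100 kDa, but it should also appear with matched IgG. A cross-reacting protein would have to match both Mili's mass and its guide length, which is unlikely.

You could reasonably conclude that these day-four cells contain Mili associated with piRNA-sized RNAs, including the sequences you assayed, most likely as complexes formed before lysis. That doesn't establish their abundance, targets or silencing activity. Mili depletion and sequencing for a 5′ uridine bias would strengthen the assignment, but the experiment is sound for this conclusion.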